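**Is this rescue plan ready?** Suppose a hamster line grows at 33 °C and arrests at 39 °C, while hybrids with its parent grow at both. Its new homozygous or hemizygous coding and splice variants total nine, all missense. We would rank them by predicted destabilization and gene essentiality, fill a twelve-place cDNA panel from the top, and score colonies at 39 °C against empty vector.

**Best answer.** Most people would first worry about a dominant mutation, which wild-type cDNA might not rescue, but your hybrids show that it is recessive.

Your ranking does favor one picture of the culprit. Such preferences cause losses when an atypical true candidate falls below a cutoff and is never tested. In temperature-sensitive lines, the casualty is a gene needed only in the heat: missense filters remove its truncations, and essentiality scores from 37 °C push its other alleles off the panel.

That requires something to be left out, however. You have no truncations to discard, and nine candidates fit into twelve places. Even the lowest-ranked gene gets its rescue test, so run the plan as written.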